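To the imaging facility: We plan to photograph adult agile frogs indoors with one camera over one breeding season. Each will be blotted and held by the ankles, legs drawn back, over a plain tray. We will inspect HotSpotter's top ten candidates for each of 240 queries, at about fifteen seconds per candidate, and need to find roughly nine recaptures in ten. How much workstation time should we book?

Your booking depends on how far down the list true matches fall, and you are imaging an uneven surface in air. Relief casts shadows, which software can confuse with pigment. On a dry frog, muscles and skin bumps can thus push the right animal out of first place. Anyone relying on the top hit alone would want the frog held in your pose under shallow water, which largely removes those shadows.

You, however, will read ten candidates. At that depth, dry, restrained agile frogs match about as well as submerged ones, and under your conditions you can expect to recover upwards of nine recaptures in ten. Keep the photography as planned. Your 2,400 comparisons will take ten hours, so book five sessions of two hours.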